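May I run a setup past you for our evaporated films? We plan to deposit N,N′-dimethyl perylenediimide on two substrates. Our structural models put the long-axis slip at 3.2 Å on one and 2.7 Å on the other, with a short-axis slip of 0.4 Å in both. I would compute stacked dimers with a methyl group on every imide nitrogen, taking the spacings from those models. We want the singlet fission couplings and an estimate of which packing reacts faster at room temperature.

Most people would start with methyl-bearing dimers, and for your films that is correct.

Methyl causes trouble when it replaces the chains of phenylethyl perylenediimide. In that compound, at slips of about 3.2 and 0.4 Å, the replacement takes roughly 40% off the computed fission coupling while excitation energies stay nearly the same. You, however, are depositing the dimethyl compound. Your model contains every atom of the real molecule, so there is no missing chain to account for.

Proceed in the ordinary way.

1. Prepare the dimethyl monomer by one procedure for both packings. Assemble each dimer at the slips and spacing of its structural model.
2. Generate CASSCF(8,8) wavefunctions for five monomer states: the ground state, excited singlet, triplet, cation and anion.
3. Combine them in a nonorthogonal configuration interaction calculation on each dimer. Allow charge-transfer configurations to mix into the excited singlet and also into the triplet pair, then extract the coupling V between those two states.
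4. Subtract the singlet energy from the triplet-pair energy to get the fission energy ΔE for each packing.
5. Calling the packings A and B, estimate the rate of A relative to B as (V_A/V_B)² exp[−(ΔE_A − ΔE_B)/2kT]. At room temperature, 2kT is about 0.051 eV.

Give the last two steps as much care as the couplings. A packing with almost twice the coupling can end up no faster if its fission energy is higher by several hundredths of an electronvolt. Report V and ΔE beside the rate ratio so that your colleagues can see which one drives the difference.

Your proposed molecules are the right ones, so send both methyl dimers to the queue as they stand.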